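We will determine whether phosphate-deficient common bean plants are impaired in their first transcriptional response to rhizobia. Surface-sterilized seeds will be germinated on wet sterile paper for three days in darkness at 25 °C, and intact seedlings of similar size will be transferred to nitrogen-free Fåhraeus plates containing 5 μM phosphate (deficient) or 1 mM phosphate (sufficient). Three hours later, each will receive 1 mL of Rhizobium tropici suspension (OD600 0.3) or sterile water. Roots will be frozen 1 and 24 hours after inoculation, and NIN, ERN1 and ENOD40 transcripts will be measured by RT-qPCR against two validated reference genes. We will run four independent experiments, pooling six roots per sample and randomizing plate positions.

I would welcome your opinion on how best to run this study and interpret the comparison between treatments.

Your comparison depends on the two groups differing in internal phosphate status when they meet the bacteria. Both germinate identically and then spend only three hours on different plates, so they are harvested after 4 and 27 hours of treatment. An intact bean seedling carries roughly a milligram of seed phosphorus, which its cotyledons are actively exporting to the root. Deficiency would require that supply to fall short within hours, whereas it should last many days. Root tips may sense low external phosphate quickly, but that is a different condition from a deficient plant.

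The inoculum could also differ from water by more than bacteria. A millilitre of suspension carrying even 50 μM phosphate from the culture medium would bathe the root in ten times your low concentration. This would affect only inoculated plants, so mock subtraction wouldn't cancel it. Washing the cells should make this minor.

As written, I expect similar NIN, ERN1 and ENOD40 induction on both media, clearest at 24 hours. That would compare two phosphate-replete groups and could not show that deficiency spares the response. Any difference would reflect acute external phosphate exposure.

I would grow the plants at each phosphate level before inoculation, piloting roughly five to ten days and considering cotyledon removal in both groups. Inoculate once root soluble phosphate has fallen and starvation markers such as PvSPX1 or Pv4 have risen. Use washed bacteria and a matching mock, balance potassium between media, and test the phosphate-by-inoculation interaction at each time.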